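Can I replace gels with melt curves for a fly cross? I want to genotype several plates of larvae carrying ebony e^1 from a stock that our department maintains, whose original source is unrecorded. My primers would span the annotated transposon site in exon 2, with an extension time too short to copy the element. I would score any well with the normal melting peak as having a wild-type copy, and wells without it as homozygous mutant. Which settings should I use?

Best answer: Establish that mutants really lose the peak before tuning anything. Bloomington e^1 stocks #1658 and #8443 amplify across this site to give a fragment of roughly normal size. Reports differ from lab to lab, and your stock may or may not share the behaviour. If it does, mutant wells could show a normal-looking peak and be misassigned.

Run one small plate containing dark homozygous adults, wild type, known heterozygotes and no-template wells, and put the products on a gel too. Resolve any contamination before reading it.

If mutants give no product, confirm that their DNA amplifies elsewhere. Your design would still give heterozygotes the normal peak, so try adding a transposon primer to produce a distinct junction product.

If mutants look normal, try relocated primers or that transposon primer and retest. Alternatively, use e^11 (Bloomington #497), whose deletion makes the flanking product about 500 bp shorter. Read that on a gel, after confirming two bands in single heterozygotes. Adopt melt curves only if they separate all three known genotypes.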